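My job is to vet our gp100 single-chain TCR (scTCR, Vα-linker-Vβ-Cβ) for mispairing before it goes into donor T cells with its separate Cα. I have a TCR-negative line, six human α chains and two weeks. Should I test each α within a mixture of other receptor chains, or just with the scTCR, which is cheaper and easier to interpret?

The cheaper design gets its simplicity by leaving out everything else that binds these molecules. But how much of a complex forms depends on what else is bidding for its parts. In donor cells β will soak up α, and Cα will take scTCR. With both gone, I'd expect nearly all six to rescue expression, and I might discard a workable receptor.

Mixtures, then, with the simple pairs kept only for reference. I'll add a nonparental full-length β from another Vβ family and follow the scTCR's Vβ, since ordinary αβ receptors will bring up CD3 anyway. Wells that also get Cα must be read by multimer.

I'll run a CDR3α-silenced copy in parallel, first checking that with Cα it is expressed but doesn't bind. If intact parental α brings binding back, that is real Vα replacement. Only mispairing that holds up against β and Cα will be grounds for rejection.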